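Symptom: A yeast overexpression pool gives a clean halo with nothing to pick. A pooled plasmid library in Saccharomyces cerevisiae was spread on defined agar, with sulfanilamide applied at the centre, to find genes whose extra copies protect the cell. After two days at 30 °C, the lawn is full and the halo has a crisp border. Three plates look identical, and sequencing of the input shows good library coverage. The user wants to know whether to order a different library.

Likely cause: The plates may have been read too soon. The lawn grows where there is little drug, while protected cells inside the halo can remain partly inhibited and invisible for days. Crisp borders, matching plates and good coverage cannot rule this out.

Remedy: Keep the library and record the result as inconclusive.

1. Return the plates to the incubator, protected from drying. If you lack empty-vector controls, start fresh library and control plates together.
2. Photograph both sets daily for at least a week, counting colonies inside the halos. The controls reveal spontaneous mutants and growth due to fading inhibition.
3. Score when the excess of library colonies over controls levels off.
4. Sequence the inserts, keep genes found in at least two separate colonies, and retest them with the same incubation.

Limits: The one-week allowance for sulfonamides comes from E. coli on minimal agar, so your own counts must set the endpoint for yeast. Growth without drug will not predict the delay. A halo that stays empty means only that no resistance was detected under these conditions.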